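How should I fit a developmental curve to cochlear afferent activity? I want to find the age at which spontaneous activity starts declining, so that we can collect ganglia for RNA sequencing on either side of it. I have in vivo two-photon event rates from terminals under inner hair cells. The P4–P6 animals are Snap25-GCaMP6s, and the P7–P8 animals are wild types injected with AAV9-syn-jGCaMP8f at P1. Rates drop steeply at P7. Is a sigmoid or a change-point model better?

Either model would find the day you changed labelling. That viral protocol can yield roughly ten times fewer detected events than a transgenic, enough to create your drop without any developmental change. The probable reason is that faintly expressing terminals lose their smaller transients in noise.

Before collecting tissue, record P7–P9 pups from the same Snap25-GCaMP6s line. Keep the duct intact, sample pillar and modiolar sides alike, and use equal recordings of at least five minutes. At every age, subtract baseline fluorescence and divide by it, then count peaks taller than twice the trace's standard deviation and broader than 200 ms at half maximum. Divide by duration, average within animals, and fit only the transgenic series. Choose sequencing ages around a decline only if one remains.

Do not multiply the viral rates by ten. That figure is rough, and its cause is not firmly established. A labelling covariate will not rescue you either, because your groups share no ages. The new P7–P8 recordings will show directly how much of the drop came from labelling.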